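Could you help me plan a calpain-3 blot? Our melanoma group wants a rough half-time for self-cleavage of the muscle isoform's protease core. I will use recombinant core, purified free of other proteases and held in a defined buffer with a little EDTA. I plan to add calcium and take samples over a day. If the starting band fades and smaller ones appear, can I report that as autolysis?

Yes, you can. Smaller bands are ambiguous when a calpain sits among other proteases, as in melanoma cells overexpressing hMp84, where even the inactive protein is fragmented. Your core is the only protease in the tube. There is no cellular enzyme to cut it during the incubation and no extraction step to release one, so the usual reading holds.

1. Take a starting sample before adding calcium.
2. Add calcium in excess of the EDTA and hold the reaction at a constant temperature.
3. Withdraw equal volumes, closely spaced at first and farther apart later. Stop each by heating it in SDS sample buffer.
4. Run the series on one gel, transfer it, and probe with an antibody that recognizes the core.
5. Quantify the intact band within the linear range of detection and divide each value by the starting signal.

Plot that fraction against time and read off where it reaches one half. Report this as the half-time of autolysis, along with your protein concentration, calcium concentration and temperature.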